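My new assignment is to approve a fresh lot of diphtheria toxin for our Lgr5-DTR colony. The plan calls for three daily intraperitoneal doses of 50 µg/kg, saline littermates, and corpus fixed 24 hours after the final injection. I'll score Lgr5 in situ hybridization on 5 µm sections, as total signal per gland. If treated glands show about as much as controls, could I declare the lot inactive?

That would mean treating a persistent signal as a persistent population, in circumstances where I haven't established who produces it. Labels are often less exclusive than their first validation suggests, and every additional source makes the target seem more plentiful. I'm reminded of the water test that scores cloudy or brown wells as Legionella. Other bacteria can do the same to the wells, so a treated tap keeps appearing contaminated with it.

What else could supply Lgr5 here? It's a Wnt target, and losing chief cells boosts stromal R-spondin 3, which probably induces it in the remaining gland and isthmus. Three days of dosing leaves time for that. I might throw out a perfectly potent lot.

I couldn't condemn it on that evidence, then. Chief cells can be virtually eliminated with no decrease in Lgr5 mRNA, so switching to qPCR wouldn't help. Other groups' findings aren't uniform, and I should see whether it happens in our colony. I'll stain neighboring sections for gastric intrinsic factor (GIF), count positive cells per well-oriented gland, and examine the histology. Provisionally, 80–90% depletion against saline will pass, with the final cutoff set from a pilot. An intact GIF-positive compartment is what would make me question the lot.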